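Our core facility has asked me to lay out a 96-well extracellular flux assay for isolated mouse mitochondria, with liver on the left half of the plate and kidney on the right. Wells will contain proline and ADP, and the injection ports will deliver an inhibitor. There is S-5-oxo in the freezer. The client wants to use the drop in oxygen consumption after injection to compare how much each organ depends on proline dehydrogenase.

What goes into the ports matters most. With S-5-oxo alone, I could score kidney as zero, because 10 mM barely touches its proline respiration while inhibiting liver's. Moving to a plate won't fix that. I'll order tetrahydro-2-furoic acid (THFA), which acts on both, and inject it to cumulative concentrations of 2, 5 and 10 mM. Every sample well gets 5 mM proline, 2 mM ADP and no additional fuel, with vehicle wells on each side. S-5-oxo can have separate wells, with liver as its positive control, but I'll judge dependence from THFA.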